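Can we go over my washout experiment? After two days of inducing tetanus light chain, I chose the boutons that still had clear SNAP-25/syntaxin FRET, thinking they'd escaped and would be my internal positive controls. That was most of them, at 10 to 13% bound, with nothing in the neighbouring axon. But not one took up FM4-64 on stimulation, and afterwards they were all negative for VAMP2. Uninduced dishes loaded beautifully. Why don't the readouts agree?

They do agree: those boutons hadn't escaped. Tetanus light chain cleaves VAMP2, but SNAP-25 and syntaxin stay associated in boutons without it, probably as binary complexes at active zones. The axonal signal comes from post-fusion complexes, which clear once release stops. Your empty axons, absent VAMP2 and lack of FM4-64 uptake all show that the toxin worked.

For the next washout:

1. Use uninduced sister dishes as positive controls, and identify any escapers by FM loading and VAMP2 staining.
2. Follow recovery with those same readouts, sampling at about 0, 3, 7 and 14 days. The light chain outlasts the inducer, and VAMP2 must be resynthesised.
3. If you want FRET to track recovery, watch for the axonal signal to return. Bouton FRET from any N-terminally tagged pair can persist without a fusion-competent complex.

To confirm that the existing signal reflects binding, test a SNAP-25 mutant that cannot bind syntaxin, which should bring it towards axonal levels.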